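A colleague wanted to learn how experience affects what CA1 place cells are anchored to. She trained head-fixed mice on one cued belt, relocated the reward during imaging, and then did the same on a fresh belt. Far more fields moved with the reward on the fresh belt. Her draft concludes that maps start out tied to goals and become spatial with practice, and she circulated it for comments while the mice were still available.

A second environment remains the animal's second however familiar it becomes. With the task unchanged, its CA1 map can be dominated by goal referencing even after matched practice. The draft thus predicts a recovery that was never measured, from a comparison in which novelty and order changed together.

The essential addition is another session. She should train with a fixed reward until laps on the later belt equal those on the original, record 100 laps, shift the reward half a belt, and record 100 more. She should then compare each mouse's space-referenced, goal-referenced and intermediate fractions with its original baseline. Going back to the original belt now may not reproduce that baseline. Recovery would back her conclusion, whereas continued bias would suggest history. Mice retested solely on their original belt would reveal any contribution from time or repeated relocations.

Neither outcome is assured. Support for persistence is limited to a little tactile-belt work, and in virtual reality the increase can be modest, with spatial coding intact. Nobody knows why labs differ, so her own rig must decide.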